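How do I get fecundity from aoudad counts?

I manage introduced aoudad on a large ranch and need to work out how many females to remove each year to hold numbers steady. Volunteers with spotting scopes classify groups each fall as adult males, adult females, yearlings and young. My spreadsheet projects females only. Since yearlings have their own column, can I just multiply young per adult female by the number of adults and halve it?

That risks setting removals too low. Despite the separate column, volunteers can log an unknown, changing share of both yearling sexes as adult females. Use R = young / (adult females + all yearlings), which those mistakes leave untouched. Then predict female young as 0.5 × R × (A + 2Y), where A and Y are your modeled adult and yearling females that same fall. Yearlings enter without breeding because they diluted R, and they enter twice because your spreadsheet omits males. This assumes that volunteers encounter both yearling sexes equally often.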